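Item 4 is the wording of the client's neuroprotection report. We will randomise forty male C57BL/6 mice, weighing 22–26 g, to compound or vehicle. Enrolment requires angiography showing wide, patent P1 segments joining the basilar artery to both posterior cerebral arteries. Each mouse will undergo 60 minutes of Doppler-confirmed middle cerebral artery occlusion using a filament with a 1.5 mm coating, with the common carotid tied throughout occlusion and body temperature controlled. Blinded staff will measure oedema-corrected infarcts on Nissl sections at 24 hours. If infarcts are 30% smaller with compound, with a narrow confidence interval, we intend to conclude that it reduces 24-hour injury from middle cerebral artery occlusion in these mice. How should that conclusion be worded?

The wording depends on whether anything in the procedure injures tissue beyond the intended territory, or could favour one group. The filament is the first candidate, since its coating can block other branches on the way to the middle cerebral artery. A 1.5 mm coating is short, which limits that reach, and Doppler confirms that the intended occlusion occurred.

The carotid tie also does more than secure access, because it reduces supply to the ipsilateral circulation. In C57BL/6 mice with poor connections to the basilar artery, this can add posterior ischaemia in the hippocampus and thalamus (though results are mixed across laboratories), so apparent protection might concern a different lesion. Your enrolment rule addresses that directly. Wide, patent P1 segments let the basilar artery supply both posterior cerebral arteries while the carotid is tied. The selection defines the population you have studied, and your conclusion already confines itself to these mice.

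Angiography and surgery bring anaesthetic exposure and possibly contrast agent, but both groups receive them, and randomisation prevents systematic imbalance. The vehicle is likewise common to both. The compound could cool the animals, but temperature is controlled. It could also improve collateral flow, although that would be a way of reducing injury, and you make no claim about a direct action on neurons.

As for the measurement, reduced swelling could masquerade as a smaller infarct, which the oedema correction handles. Nissl staining delineates infarction adequately at 24 hours, and blinding protects the tracing. The compound might only delay damage, but your statement specifies the time point.

Your conclusion would stand, and I am confident it needs no further qualification. Write: "The compound reduced oedema-corrected infarct volume at 24 hours by 30% (95% confidence interval X to Y) relative to vehicle after 60 minutes of middle cerebral artery occlusion in male C57BL/6 mice with angiographically patent bilateral P1 segments."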